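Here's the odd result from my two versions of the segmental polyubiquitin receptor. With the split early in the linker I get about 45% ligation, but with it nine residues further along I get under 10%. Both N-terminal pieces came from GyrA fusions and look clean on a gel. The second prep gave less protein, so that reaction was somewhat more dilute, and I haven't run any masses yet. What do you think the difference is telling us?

My best bet is that moving the split gave you a poorer junction, so look first at the last residue of each N-terminal piece. Glycine, alanine and histidine thioesters ligate quickly, whereas valine, isoleucine and threonine are slow and proline barely reacts. Aspartate and glutamate can also give side products. That alone could explain the gap.

Next is that much of the second piece is no longer a thioester. The hydrolysed acid looks identical on a gel but cannot ligate. The lower yield also hints at a junction effect, since the same residue influences GyrA cleavage. Even the often recommended lysine, arginine and glutamine can allow substantial cleavage in the cells at 25 to 37 °C. Run some boiled resin from before and after thiol treatment: free intein beforehand means premature cleavage, while precursor afterwards means slow cleavage.

Dilution probably contributes, because it slows ligation while hydrolysis carries on, but a modest difference is unlikely to explain it all. Remember too that the C-terminal partner changed, and its cysteine could be oxidised, incompletely exposed or capped by pyruvate or an aldehyde.

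Get intact masses on all four pieces before recloning. A MESNA thioester is about 124 Da heavier than the free acid. If you find mostly acid, make it fresh, cleave cold near pH 7 and use it immediately, or cleave with the partner present. If the partner is 26 or 70 Da heavy, suspect a capped cysteine and try about 0.2 M methoxyamine at pH 4.

If the masses are right, repeat both reactions side by side at matched concentrations, ideally 200 µM or more, with a two to threefold excess of the cheaper piece. Use 50 mM MPAA and 10 mM TCEP, checking that the pH is 7 after adding them, and sample at 1, 4, 24 and 48 hours. A steady climb means it just needs more time or concentration. Guanidine can expose a buried junction if the receptor refolds.

If it stays poor, shift the split to follow a nearby glycine, or change the residue before it to glycine, with alanine as a backup. Glycine tends to limit premature cleavage as well as ligating quickly. Its release from GyrA varies between constructs, so try an unlabelled prep with 200 mM MESNA overnight at room temperature and check the resin for precursor.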